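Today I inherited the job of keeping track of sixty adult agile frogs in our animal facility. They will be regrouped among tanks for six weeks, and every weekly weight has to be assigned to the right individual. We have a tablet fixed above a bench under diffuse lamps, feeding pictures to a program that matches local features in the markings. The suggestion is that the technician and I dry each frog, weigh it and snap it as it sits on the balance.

The tablet fixes my viewing angle, but the frog is still bumpy and folded up. Soft light will leave shadows beside muscles and skin ridges, and a feature matcher can treat those as markings. Sitting also hides much of the leg pattern. I need water to suppress relief and gloss, plus a hold that stops the frog swimming into a different posture each week.

After weighing, we will rinse each animal and move it to a plain dish beneath the tablet, with enough clean, amphibian-safe water to cover it. The technician will submerge it briefly, back up, and guide the ankles gently rearwards, leaving the legs untwisted, a little flexed and their bands visible. I will wait out the ripples and capture the whole animal without flash or direct lamplight. Bubbles or shed skin will mean fresh water.

I cannot assume this has been validated for our tablet and program. Before mixing tanks, I will rephotograph known individuals on another day and see how often each ranks first among all sixty.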